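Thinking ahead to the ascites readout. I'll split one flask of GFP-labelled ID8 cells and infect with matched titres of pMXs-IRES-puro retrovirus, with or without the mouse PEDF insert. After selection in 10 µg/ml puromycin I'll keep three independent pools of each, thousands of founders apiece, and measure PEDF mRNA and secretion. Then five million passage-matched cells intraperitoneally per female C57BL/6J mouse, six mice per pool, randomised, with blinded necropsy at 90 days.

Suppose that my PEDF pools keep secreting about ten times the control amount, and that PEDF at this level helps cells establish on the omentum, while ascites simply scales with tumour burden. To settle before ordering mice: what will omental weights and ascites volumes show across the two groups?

I need to work out whether an advantage at establishment will still be visible three months later. Five million cells amount to roughly 10 mg, and only a fraction will lodge and survive. The omentum starts at a few tens of milligrams, so tumour growth to a hundred milligrams or more should be readily measurable.

Could that inoculum saturate the available sites, so that better establishment makes no difference? Milky spots are limited, but attachment is followed by survival, invasion and outgrowth, and the assumption is that PEDF helps this process. Nothing here suggests that control cells already establish as well as possible.

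The more relevant ceiling is at the endpoint. Ordinary ID8 cells are slow in C57BL/6J mice, typically producing substantial ascites at roughly ten to sixteen weeks after this sort of dose. If the net doubling time in the animal is roughly one to two weeks, a two- to threefold seeding advantage gives a lead of about one to three weeks. Equal subsequent growth preserves that ratio. To lose it, the controls would have to reach a plateau well before day 90, whereas I expect them to be still progressing. The likelier practical problem is that some PEDF mice reach humane limits early. I would monitor weight and girth from about week seven and record those animals' times and burdens, since dropping them would hide the effect.

I expect the PEDF group to have heavier omenta and larger ascites volumes at 90 days, with the same direction across the three pools. Controls should have smaller deposits and less fluid, some perhaps almost none. The size of the difference cannot be inferred from the tenfold secretion, and the extra ascites would reflect greater tumour burden without demonstrating a separate effect of PEDF on fluid accumulation.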